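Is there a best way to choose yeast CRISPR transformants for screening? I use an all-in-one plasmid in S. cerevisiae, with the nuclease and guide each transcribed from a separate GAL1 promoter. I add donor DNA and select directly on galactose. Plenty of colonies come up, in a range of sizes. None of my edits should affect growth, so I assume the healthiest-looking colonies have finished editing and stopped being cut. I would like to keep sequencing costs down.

Go for the little ones. Having GAL1 twice lets your plasmid recombine with itself, which tends to give big colonies with poor editing. Cells that retain working machinery pay for nuclease expression and repair, so even a neutral edit often sits in a small colony. Plate thinly, allow four to five days at 30°C, and screen eight to twelve small colonies using primers outside the donor arms. Send only clean positives for sequencing. This advice comes from a narrow set of vectors, so check several big colonies on your first attempt.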